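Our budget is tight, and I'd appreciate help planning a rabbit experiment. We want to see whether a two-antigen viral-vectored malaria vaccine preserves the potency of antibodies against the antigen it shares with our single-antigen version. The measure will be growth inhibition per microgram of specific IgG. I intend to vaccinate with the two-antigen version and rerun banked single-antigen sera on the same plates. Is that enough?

No, because sharing plates doesn't make the rabbits comparable. Potency can vary two- to threefold between cohorts given the same vaccine, even on re-analysis, which could mask a real loss. Data are too scarce to say how often this happens.

Split one batch randomly among both vaccines and negative controls, keeping the original single-antigen regimen and equal time to bleed. Assay them together and report the potency ratio with its confidence interval. Reserve banked sera for checking the assay. Fund the fresh single-antigen group, or else report the comparison as exploratory.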